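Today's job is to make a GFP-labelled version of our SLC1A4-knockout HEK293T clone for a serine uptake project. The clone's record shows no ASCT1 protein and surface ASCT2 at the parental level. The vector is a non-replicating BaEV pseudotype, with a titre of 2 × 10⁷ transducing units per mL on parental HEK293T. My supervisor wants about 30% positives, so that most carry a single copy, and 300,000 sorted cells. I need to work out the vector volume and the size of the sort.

A functional titre comes from exposing cells to diluted vector and counting those that turn green, so it mostly reflects entry through their best receptor. For BaEV on human cells, that is ASCT2. The number becomes misleading when a target has lost ASCT2 and relies on human ASCT1, which supports fusion but can leave the effective titre a thousandfold lower.

My clone has lost ASCT1 and has normal surface ASCT2. It also comes from the line used for titring. The entry route that the titre measured is intact, so I can use the stated value with an ordinary margin. I have no reason to change envelope or run a separate receptor pilot.

1. I will calculate the dose from f = 1 − exp(−MOI). For 30% positives, MOI = −ln(0.70), or about 0.36. Allowing a little for handling losses, I will use 0.4, which predicts about 33%. At that dose, roughly four in five positive cells should carry one copy.

2. One million cells will need 400,000 transducing units. Dividing by 2 × 10⁷ per mL gives 20 µL of stock.

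3. I will transduce under the conditions used for titring, and keep an untransduced well to set the GFP gate.

4. After three or four days, I will read the positive fraction on a small sample by flow cytometry, as I would before any sort.

5. The number to sort is the required yield divided by (f × recovery). With 30% positives and 50% recovery, that is 300,000/(0.30 × 0.5), or two million cells. The culture should have grown beyond that by then, and a short sorter booking will cover it.

6. I will collect the positives, let them recover and freeze an early stock.

I will plate the cells this afternoon and thaw one aliquot tomorrow.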